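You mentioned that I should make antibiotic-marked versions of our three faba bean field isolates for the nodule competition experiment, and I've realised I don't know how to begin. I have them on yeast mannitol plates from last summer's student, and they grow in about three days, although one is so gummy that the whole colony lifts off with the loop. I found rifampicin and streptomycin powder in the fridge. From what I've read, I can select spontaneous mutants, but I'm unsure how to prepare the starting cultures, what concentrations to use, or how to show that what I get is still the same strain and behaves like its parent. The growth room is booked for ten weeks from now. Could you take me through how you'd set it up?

Restreak, confirm purity and freeze the parents first, vortexing the gummy one with glass beads. If two colony types keep returning, suspect organisms stuck together: vortex hard for five minutes in sodium deoxycholate dilute enough that both survive, replate and check each breeds true. Grow to late log at 28°C in tryptone yeast (TY) broth with calcium, which reduces slime.

Spread about a billion cells per TY plate containing rifampicin at 50 to 100 µg/mL (DMSO stock, kept dark) or streptomycin at 250 to 500 (filter-sterilised aqueous stock). Expect scattered colonies within a week. A lawn suggests natural resistance or degraded antibiotic. Restreak five mutants per isolate and drug twice, then freeze.

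By week five, compare BOX-PCR fingerprints and growth with the parents, and check cross-resistance and stability after five drug-free passages.

Spend the remaining weeks testing nodulation on a lit shelf, alone and 1:1 against each parent, because resistance can reduce competitiveness. Swap markers between strains in the main experiment.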